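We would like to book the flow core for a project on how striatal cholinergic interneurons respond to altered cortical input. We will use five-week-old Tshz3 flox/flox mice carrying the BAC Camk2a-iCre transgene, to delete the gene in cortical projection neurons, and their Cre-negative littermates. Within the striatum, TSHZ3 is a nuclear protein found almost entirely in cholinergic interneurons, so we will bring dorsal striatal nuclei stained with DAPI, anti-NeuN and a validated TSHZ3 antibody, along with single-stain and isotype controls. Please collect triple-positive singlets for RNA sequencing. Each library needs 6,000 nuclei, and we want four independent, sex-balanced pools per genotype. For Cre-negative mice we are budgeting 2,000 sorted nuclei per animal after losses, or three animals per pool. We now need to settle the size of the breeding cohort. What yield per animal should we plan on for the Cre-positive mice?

The sort depends on TSHZ3, the very protein that Cre removes, so I can carry over the figure of 2,000 only if the striatal interneurons escape recombination. Camk2a-iCre is useful for deleting genes in cortical projection neurons, but it is active more widely in the forebrain, including the striatum. I might take comfort from mature cholinergic interneurons expressing little CaMKII alpha. However, a BAC transgene need not follow the native gene exactly, and even brief expression earlier in life leaves a permanent deletion. By five weeks, I think there is a substantial risk that some of these cells will have lost TSHZ3, though I can't put a reliable fraction on it.

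Those nuclei would still stain with DAPI and NeuN but would fall outside the collection gate. Antibody validation and isotype controls wouldn't expose the problem, because the antibody would be correctly reporting an absent protein. The Cre-negative littermates can't reveal it either.

My first thought is to breed extra animals, since half the yield would simply mean six per pool. But that would fill the tubes with whichever interneurons escaped deletion, to be compared with the whole population in controls. Expression differences could then reflect that selection. Sorting on another cholinergic marker would recover the missing cells, but would mix the response to cortical input with the direct effects of losing Tshz3. So a low yield would put the experiment's interpretation in doubt as well as its budget.

I wouldn't give you a Cre-positive yield to breed against yet. I would first stain dorsal striatal sections from about three five-week-old mice per genotype for ChAT and TSHZ3, counting both the cholinergic cells and the fraction retaining TSHZ3. If both measures match the controls, plan on 2,000 nuclei per animal and twelve mice per genotype, or sixteen if every pool must contain equal numbers of each sex. If TSHZ3 is missing from an appreciable share, move to a deletion confined to cortex before breeding the cohort or booking the sort.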